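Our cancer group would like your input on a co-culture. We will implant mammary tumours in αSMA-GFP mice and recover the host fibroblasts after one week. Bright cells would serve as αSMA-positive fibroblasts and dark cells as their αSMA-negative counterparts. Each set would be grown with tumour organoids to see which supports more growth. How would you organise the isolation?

Begin by testing what the dark cells contain. In the infarcted mouse heart, one such reporter gives mostly αSMA-positive green cells at day 4 yet misses about 80% of αSMA-positive cells, with close agreement by day 10. Treat the match in tumours as unknown.

Stain a one-week digest for αSMA and a fibroblast marker. Within fibroblasts, calculate the share of green cells containing αSMA and, crucially, the share of αSMA-positive cells that are green. Start the co-cultures at one week if both are high, and otherwise test older tumours.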